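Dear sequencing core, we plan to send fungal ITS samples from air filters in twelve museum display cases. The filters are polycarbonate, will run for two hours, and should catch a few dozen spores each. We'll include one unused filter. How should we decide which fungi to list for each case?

With so little material, single molecules of background can become visible. Impurities at about one copy per reaction or fewer reach tubes haphazardly, so a clean control can't vouch for its neighbour. This is established for bacterial 16S, and we suspect it here. Simply subtracting the unused filter could leave reagent moulds attributed to your cases.

We suggest first amplifying five aliquots of the control extract. Patchy minor fungi would confirm the concern. If the aliquots share a dominant contaminant, we'll measure each fungus against the strongest of the control's top five contaminants within that same sample. Fungi above it are accepted, those below about 20% of it are omitted, and the rest are likely only if absent from every control. That percentage comes from bacteria, so we'd check it with a diluted, staggered fungal mock community.

Without a consistent dominant contaminant, we'll run replicate PCRs per filter and list only recurring fungi that controls leave unexplained.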